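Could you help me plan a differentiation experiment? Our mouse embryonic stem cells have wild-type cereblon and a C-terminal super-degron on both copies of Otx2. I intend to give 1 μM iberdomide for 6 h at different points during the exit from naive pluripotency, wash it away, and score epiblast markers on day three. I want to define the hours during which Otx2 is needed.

First establish that each depletion ends when you think it does. In these cells, tagged EGFP rises 3 h after washout of 0.1 or 1 μM iberdomide, then drops again at 6 h. If Otx2 does likewise, you could blame an early window for a defect caused later. At 10 nM, EGFP disappears almost as quickly and makes a lasting return to about 70% of baseline.

Whether Otx2 follows suit is unknown, so run a pilot:

1. Treat for 6 h with vehicle, 10 nM or 1 μM.
2. Wash every well identically.
3. Measure Otx2 and an untagged reference separately at 0, 3, 6 and 24 h after washing.

If 10 nM relapses, try 1 and 3 nM. If only 1 μM depletes enough, follow 30 and 100 nM through washout. Neither adjustment is proven to help.

Define your windows by measured Otx2 levels, allowing for incomplete recovery. If 10 nM depletes enough and is the only dose with lasting recovery, use it for every window.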